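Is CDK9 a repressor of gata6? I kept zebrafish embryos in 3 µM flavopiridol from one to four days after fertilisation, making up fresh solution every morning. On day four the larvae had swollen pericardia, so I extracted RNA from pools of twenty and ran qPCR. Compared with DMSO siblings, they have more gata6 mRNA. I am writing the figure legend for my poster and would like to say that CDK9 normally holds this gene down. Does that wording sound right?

That sample cannot establish repression. Even with fresh drug daily, phosphorylation of CDK9's target, polymerase II Ser2, can recover by day four, while heart defects persist. Transcripts can also rebound with phosphorylation still low. Evidence on timing is thin, so measure gata6 and phospho-Ser2 within the first few hours and again at harvest. Normalise phospho-Ser2 to total polymerase II and divide by the same-age DMSO value. Take the direction from the earliest RNA with that ratio clearly below one. Meanwhile, call your increase a possibly compensatory response to prolonged exposure.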